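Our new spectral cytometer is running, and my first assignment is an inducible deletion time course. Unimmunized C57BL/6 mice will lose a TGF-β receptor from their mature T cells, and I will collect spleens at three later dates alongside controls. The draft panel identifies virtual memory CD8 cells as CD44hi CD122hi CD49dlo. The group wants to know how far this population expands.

I should add anti-Ly49 clone 14B11 and count the gate's Ly49− and Ly49+ cells separately in every spleen. The negatives are my virtual memory cells, while the positives are largely regulatory. TGF-β restrains the former and supports the latter, so opposing changes could leave the total looking flat.

Controls cannot cancel this, because the mixture depends on genotype and age. The regulatory cells also seem independent of T-bet and peak in middle age. Since other groups report mixed results, I will test for Helios enrichment in our Ly49+ cells at the first harvest.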